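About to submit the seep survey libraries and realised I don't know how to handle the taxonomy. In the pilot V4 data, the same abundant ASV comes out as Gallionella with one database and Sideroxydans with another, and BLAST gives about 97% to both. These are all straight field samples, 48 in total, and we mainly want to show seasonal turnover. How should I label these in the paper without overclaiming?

Label it at family level with a stable identifier, such as "Gallionellaceae ASV1". V4 doesn't reliably separate Gallionella from Sideroxydans, and 97% to both supports neither name. Go ahead and submit the libraries, because seasonal turnover can be shown perfectly well with ASVs.

- Classify everything with one database, such as SILVA, and report the version, classifier and confidence cutoff (80% bootstrap is common). Apply the same rule to all ambiguous ASVs.
- Run the turnover analysis at ASV level, since pooling by family could hide one population replacing another.
- Put the ASV sequences, both assignments and the closest cultured matches in the supplement.
- Call them "putative iron oxidisers", as the function is inferred from their relatives.

For the methods, you could write: "ASVs with conflicting genus assignments between databases are reported at family level." At first mention in the results, add that this ASV shares about 97% identity with members of both genera.

If a reviewer wants more, place the ASV on a tree of full-length reference sequences, although that may remain ambiguous. Keep some DNA from the two or three samples where it is most abundant, so that full-length 16S sequencing or a metagenome is possible if the genus ever matters.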